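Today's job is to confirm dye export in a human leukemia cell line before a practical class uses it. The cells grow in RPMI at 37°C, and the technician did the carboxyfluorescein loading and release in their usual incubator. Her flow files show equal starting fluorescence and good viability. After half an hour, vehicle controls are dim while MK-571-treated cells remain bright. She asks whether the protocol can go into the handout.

I would question assaying at growth temperature if these were cool-grown parasites such as Trypanosoma cruzi epimastigotes. Their inhibitor responses can almost disappear at 27°C, so they need a 37°C assay with a cooler arm alongside.

These human cells already grow and were tested at 37°C, so I have no reason to add another temperature. I will gate at the vehicle control's 95th percentile, subtract its positive percentage and calculate the treated-to-control ratio of median fluorescence as usual. The pattern supports ABCC-like export, and the protocol can go in unchanged.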